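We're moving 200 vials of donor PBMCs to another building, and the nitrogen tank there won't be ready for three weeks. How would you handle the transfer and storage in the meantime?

I'd leave the vials in their current tank until the new one is filled and holding temperature, or borrow nitrogen space for three weeks. A freezer at −150°C is equally good. Storage at −80°C is a last resort, since even a few weeks can reduce recovery and function. If it's unavoidable, use the back of an alarmed, rarely opened freezer and keep irreplaceable samples in nitrogen.

Move them in a dry shipper charged for 24 hours, with a temperature logger. Check beforehand that your boxes fit, prepare the inventory and destination slots, and transfer whole boxes quickly. Dry ice will do for a short trip if necessary.

If you use −80°C, thaw matched spare vials before and after storage to compare viability and recovery.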